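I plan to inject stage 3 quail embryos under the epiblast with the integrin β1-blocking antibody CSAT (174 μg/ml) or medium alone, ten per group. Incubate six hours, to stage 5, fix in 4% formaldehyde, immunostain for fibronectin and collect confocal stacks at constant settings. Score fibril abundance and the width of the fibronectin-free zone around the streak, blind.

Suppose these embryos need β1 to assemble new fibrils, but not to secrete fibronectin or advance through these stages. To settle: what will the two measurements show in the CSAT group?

The fibronectin network changes quickly between stages 3 and 5, so a delayed embryo could look matrix-poor simply because it is younger. That would require CSAT to slow development, but these embryos do not need β1 to advance through these stages, and both groups receive the same injection and incubation. They will be stage-matched at fixation, so differences can be assigned to the integrin block.

Fibril abundance will be lower in the CSAT group. Controls will keep building fibrils for six hours, while treated embryos will be left mainly with those made before injection, giving a sparser, patchier network. Secretion continues, so some diffuse or punctate staining should remain, and total fluorescence may fall less than the fibril score.

The fibronectin-free zone should be wider. Matrix is broken down at the streak as cells ingress, and maintaining the network along its margins as the tissue moves and grows requires fresh assembly. Without that, the edge of the visible network will lie farther from the midline than in controls.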